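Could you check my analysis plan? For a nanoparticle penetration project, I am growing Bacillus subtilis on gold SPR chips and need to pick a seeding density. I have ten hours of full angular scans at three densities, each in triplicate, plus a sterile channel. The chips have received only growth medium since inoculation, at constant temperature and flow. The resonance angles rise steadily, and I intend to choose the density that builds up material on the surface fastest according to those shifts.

Discarding your angle curves just because this is a penetration project would waste the right measurement. The angle misleads after particle exposure, when biofilm loosening can mask arriving particles and minimum reflectivity becomes the better early guide. Your chips have received only medium, so there is no particle signal to mask. Go ahead and subtract each starting angle, correct for the sterile channel, and compare slopes across replicates. The steepest climb indicates the fastest buildup within the bottom 300–400 nm, which is the surface growth you wanted to compare.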